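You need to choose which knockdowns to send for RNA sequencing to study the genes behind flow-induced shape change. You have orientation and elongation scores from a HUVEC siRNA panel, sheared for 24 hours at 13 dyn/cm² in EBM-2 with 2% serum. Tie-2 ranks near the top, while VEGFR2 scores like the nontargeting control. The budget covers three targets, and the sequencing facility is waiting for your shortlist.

Recheck the negatives before cutting them, because the ranking may depend on the basal medium. Low-serum EBM-2 can conceal a VEGFR2 requirement that appears in M199 regardless of growth supplements. Tie-2 scores in both, so its success cannot validate your negatives.

Repeat those knockdowns alongside controls in EBM-2 and M199, holding donor, serum (2%) and shear (15 dyn/cm²) constant after four hours of equilibration. Fit each score against medium, knockdown and their interaction. This also checks an effect whose support remains limited. Then rerank, and sequence in a medium where the chosen phenotypes appear.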